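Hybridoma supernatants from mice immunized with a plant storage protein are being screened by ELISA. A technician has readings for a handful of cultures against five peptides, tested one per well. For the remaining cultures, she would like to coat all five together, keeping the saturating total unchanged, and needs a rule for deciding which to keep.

An antibody recognizing one of five peptides finds only about a fifth of neighboring sites suitable. It probably binds one-armed more often and washes off, however plentiful the antigen. Hence pooled signal equals best individual signal times a fraction f, and cultures below the pooled cutoff divided by f are lost. Strong binders generally pass, but moderate ones may not.

Small pools behave differently from lab to lab. Measure f on identical supernatants, including faint ones, and set the pool's cutoff from negative cultures. Screen separately if wanted cultures disappear.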